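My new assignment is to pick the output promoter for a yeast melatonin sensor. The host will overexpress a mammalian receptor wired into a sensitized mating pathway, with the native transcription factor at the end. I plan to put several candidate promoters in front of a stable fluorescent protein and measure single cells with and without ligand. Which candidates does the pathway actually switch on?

Pheromone makes even constitutive reporters up to three- or fourfold brighter in sensitized yeast, so I should anticipate something similar with melatonin and check. Otherwise I could mistake an unresponsive promoter for a modest responder.

I'll run a matched constitutive reporter and subtract treatment-matched autofluorescence. If it holds steady, ordinary ratios will do. If it climbs, I'll divide each cell's fluorescence by side scatter and see whether the control's ratio settles near one. Failing that, I'll try dividing raw fold changes by the control's. I'll shortlist only candidates that clearly outrun the control.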